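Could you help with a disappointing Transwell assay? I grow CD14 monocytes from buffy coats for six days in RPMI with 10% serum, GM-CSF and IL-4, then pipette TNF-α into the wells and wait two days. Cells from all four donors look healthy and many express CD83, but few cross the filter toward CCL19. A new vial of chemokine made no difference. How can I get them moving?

Change the medium completely before maturation. Your wells still contain IL-4, which restrains TNF-α's induction of CCR7, the receptor for CCL19. It can cost you half or more of the surface receptor, even in cultures with plenty of CD83.

On day six, collect the cells, including the floating ones, spin them down and discard the supernatant. Wash two or three times in a large volume of cytokine-free RPMI. Be thorough, since just 1 ng/mL IL-4 is inhibitory. Replate for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, adding no IL-4.

The evidence comes from one laboratory and donors vary, so initially mature part of each preparation with IL-4 and keep another part immature. Stain CCR7 and CD25 alongside CD83. Run chemotaxis for five hours across 8 µm pores toward 500–1000 ng/mL CCL19 in RPMI with 1% human albumin. Subtract each condition's own medium-only count, because IL-4 can raise background movement. Try this before deciding that you need PGE₂.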